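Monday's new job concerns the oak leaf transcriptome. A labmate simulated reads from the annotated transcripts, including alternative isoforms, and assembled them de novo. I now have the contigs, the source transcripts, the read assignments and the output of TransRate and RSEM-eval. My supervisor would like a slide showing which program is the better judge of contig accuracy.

My first thought is one Spearman correlation per program, but what happens to a correct contig contained in a longer one? Its reads can all go to the longer contig, leaving it a bottom score. Alignment would still call it accurate. If that affects the programs unequally, their handling of redundancy could settle my ranking.

So I will take reciprocal best matches, count the unmatched separately, and calculate F = 2PR/(P + R), where P and R are correct bases over contig length and transcript length respectively. On plots of score against F, I will look for a bottom band reaching high accuracy. I will flag TransRate's minimum and RSEM-eval values at or below zero, then check that accurate flagged contigs are contained in others and nearly readless. Other flagged contigs may be real misassemblies.

The slide needs two comparisons: all matched contigs, and those neither program flagged. Each gets its count, both correlations and a paired bootstrap interval for their difference. If the order flips, my headline is that the ranking depends on bottom-scored contigs.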